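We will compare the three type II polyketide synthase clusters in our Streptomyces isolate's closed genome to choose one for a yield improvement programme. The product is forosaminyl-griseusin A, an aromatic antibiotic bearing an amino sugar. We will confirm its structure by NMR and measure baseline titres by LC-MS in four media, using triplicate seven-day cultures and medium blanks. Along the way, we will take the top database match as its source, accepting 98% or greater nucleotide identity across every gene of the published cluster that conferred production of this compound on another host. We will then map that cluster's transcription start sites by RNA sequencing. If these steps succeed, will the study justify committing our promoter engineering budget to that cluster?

The decision rests on whether the match identifies the cluster that actually makes your compound. Type II polyketide synthases share conserved core genes, so a top hit based on those alone could point to the wrong product. Your criterion is much stronger. At 98% nucleotide identity across every gene, including those for tailoring enzymes, you would have essentially the same cluster as the reference. Your other two clusters would not meet that standard through family resemblance, and a closed genome would reveal a duplicate.

The amino sugar deserves a thought, since a reference known only to make the griseusin core would leave its attachment unexplained. Here, however, the reference conferred production of the forosaminyl compound itself on another host, which ties those genes experimentally to your product. That host might have contributed sugar precursors or other supporting enzymes, but finding the complete molecule in your own cultures would show that your isolate supplies whatever is needed too.

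A few sequence changes could still alter a tailoring step or leave the cluster inactive in your strain. Your measurements address both possibilities. NMR will distinguish the intended compound from a close analogue, while replicated LC-MS titres against medium blanks will establish that your isolate produces it. For the assignment to be wrong after that, a nearly identical copy of a proven cluster would have to sit idle while a different cluster made the same unusual molecule, which is very unlikely. Mapping transcription start sites will add direct evidence of expression and show you where the promoters lie. A knockout would therefore have little chance of changing your choice.

Yes, if these steps succeed, you will be justified in committing the promoter engineering budget to that cluster. I am highly confident that the evidence would identify the right target, and you would have the baseline titres and promoter positions needed to begin. How far the yield can rise is what the programme itself will establish, so proceed as planned.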